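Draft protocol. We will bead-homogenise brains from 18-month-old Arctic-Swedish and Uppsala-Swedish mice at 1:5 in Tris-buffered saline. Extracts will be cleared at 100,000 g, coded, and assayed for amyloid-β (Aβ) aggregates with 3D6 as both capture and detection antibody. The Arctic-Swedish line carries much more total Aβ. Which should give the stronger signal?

Comments. You are predicting one fraction from the contents of the whole. That can fail when groups keep their target in forms that are recovered unequally, much as a crab organ looks emptied of hormone when dissection leaves its richest corner behind.

For the Uppsala-Swedish line to overtake a richer one, its large aggregates, probably fragments of diffuse plaques, must stay in the liquid. They do at 16,000 g. Your spin is 100,000 g, which removes that advantage, so the ordinary expectation holds. Arctic-Swedish extract should read higher, and the draft can go ahead as written.

1. Homogenise both lines identically and spin at 100,000 g.
2. Assay the supernatants in dilution series against the usual standard.
3. Report the results as aggregates soluble at that force.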